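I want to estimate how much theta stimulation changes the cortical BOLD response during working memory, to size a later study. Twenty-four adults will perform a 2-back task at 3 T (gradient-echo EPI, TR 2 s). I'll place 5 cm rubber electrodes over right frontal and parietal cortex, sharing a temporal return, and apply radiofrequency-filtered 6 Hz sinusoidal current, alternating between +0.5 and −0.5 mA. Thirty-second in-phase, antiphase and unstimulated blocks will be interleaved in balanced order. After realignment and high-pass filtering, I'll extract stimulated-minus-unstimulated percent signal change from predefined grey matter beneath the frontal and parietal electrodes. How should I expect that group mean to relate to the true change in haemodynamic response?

Gradient-echo EPI is sensitive to magnetic field variations, and any applied current creates a field, so stimulation could in principle alter the signal without changing blood flow. However, 0.5 mA produces only a few nanotesla in cortex, roughly, shifting resonance by about 0.1 Hz. That causes negligible dephasing within a voxel and displacement of under about a hundredth of a voxel. Although 6 Hz fits exactly into your TR, the tiny residual varies in sign across slices and participants and largely cancels. Static electrode distortion is shared with unstimulated blocks, and your filter handles radiofrequency noise.

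Expect the group mean to reflect the true haemodynamic change in those regions, within sampling error. Use it, with its confidence interval, to size the later study.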